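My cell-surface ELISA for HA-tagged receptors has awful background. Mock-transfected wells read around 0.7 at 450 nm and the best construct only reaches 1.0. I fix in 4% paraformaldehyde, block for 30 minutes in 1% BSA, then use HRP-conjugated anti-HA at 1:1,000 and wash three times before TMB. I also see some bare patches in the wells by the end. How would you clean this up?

My best bet is too much HRP conjugate combined with light blocking and washing. The bare patches mean you are also losing cells, which reduces specific signal and exposes surfaces that can bind antibody. I would make these changes, in this order:

1. Titrate the antibody. Try 1:1,000, 1:3,000 and 1:10,000 in blocking buffer for one hour at room temperature, and choose the best ratio of positive to mock that retains a useful signal.

2. Strengthen the block. Use 3 to 5% BSA or 5% nonfat milk for an hour. Avoid azide, which inhibits HRP.

3. Wash longer but more gently. Give five washes of five minutes in PBS, adding liquid down the wall and removing it by pipette. Never let wells dry, and omit detergent to avoid exposing intracellular receptor.

4. Keep the cells attached. Coat with 50 to 100 µg/mL poly-D-lysine, aim for 80 to 90% confluence, and use PBS with calcium and magnesium before fixation. Check under the microscope after each stage to see when cells lift.

5. Limit fixation to 10 to 15 minutes, then quench residual aldehyde with 100 mM glycine for 10 minutes.

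One plate will separate the causes. Run the antibody dilutions on mock cells, your best construct and coated, blocked wells without cells, and include mock cells without antibody. Color in cell-free wells means the conjugate is sticking to the plate or surviving the washes. Color without antibody suggests endogenous peroxidase, which you can quench with 0.3% hydrogen peroxide for 15 minutes after fixation, provided the TMB alone stays colorless. If only antibody-treated cells give background, dilute further or change the blocker or antibody clone.

Stop all wells after the same development time, aiming for mock below about 0.2. Staining afterward with Janus green lets you correct for cell number.

If background falls but the signal stays small, test a known well-expressed HA receptor and confirm that your tag is extracellular. If cell loss persists, switch to flow cytometry on unfixed cells with a viability dye.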